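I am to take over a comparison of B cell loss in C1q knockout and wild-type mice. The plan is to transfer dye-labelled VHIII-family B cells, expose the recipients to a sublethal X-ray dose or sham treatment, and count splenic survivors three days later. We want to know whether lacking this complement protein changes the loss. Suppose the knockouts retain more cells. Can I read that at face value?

Most people would normalise to sham controls and compare genotypes. I would hesitate if we were injecting staphylococcal protein A, which relies on host IgG to remove these cells. Human polyclonal IgG erases its depletion deficit in C1q knockouts, so that experiment calls for comparing sera first.

X-rays, though, damage cells without any antibody partner, and the cells' receptor family doesn't alter that. I'll divide each irradiated mouse's count by its own genotype's sham mean, subtract from one, and report the genotype difference as it stands.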